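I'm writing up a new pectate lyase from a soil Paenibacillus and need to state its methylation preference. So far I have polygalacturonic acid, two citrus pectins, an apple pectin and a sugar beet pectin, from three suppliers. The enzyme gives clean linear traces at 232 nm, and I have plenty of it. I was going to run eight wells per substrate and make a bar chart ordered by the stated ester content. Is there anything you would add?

Spend the effort on more pectins and more concentrations. Your five probably differ in chain length, which can predict lyase rates more strongly than ester content, and eight wells of one product still count as one substrate.

1. Build the set up to about fifteen, with overlapping ester contents from different suppliers. Keep the polygalacturonic acid and avoid rhamnogalacturonans.

2. Size everything on a size-exclusion column against pullulans, recording apparent number-average molecular weight (Mn). Broad or low-mass peaks warn of fragmentation, which can make a product look preferred.

3. Measure composition yourself, since labels can be wrong. Use a colorimetric assay for galacturonic acid (GalA), and saponify to release methanol and acetate. In moles, degree of methylation (DM) is 100 × methanol/GalA, and acetylation (DA) is 100 × acetate/GalA.

4. Hold the assay constant, beginning at pH 8 with 1 mM calcium and 0.5 mg/mL pectin.

5. Express predictors as z = (value − mean)/SD and fit initial rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA. Retain DA, because beet pectin is usually well acetylated. Weigh the Mn term against the DM terms, since the evidence on size is correlational and some lyases show no effect.

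6. Look for a strong DM–Mn correlation, which would prevent separating them, and rerun the fit omitting each product once. If you must stay with five, skip the regression and compare only similarly sized ones.

7. Select three with similarly high Mn, around 0, 55 and 80% DM, and vary them from 0.01 to 2 mg/mL. Fit v = Vmax·S/(Km + S) and compare Km and Vmax/Km, or just initial slopes if nothing approaches a plateau. Km can move tenfold while Vmax moves far less, so concentration alone could level or reorder your bars.

8. Show activity against measured DM, labeling each Mn and giving the concentration.

State a preference if it withstands the size adjustment and matches the kinetics. It will describe overall methylation only, since these measurements do not reveal how methyl groups are arranged along the chain.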